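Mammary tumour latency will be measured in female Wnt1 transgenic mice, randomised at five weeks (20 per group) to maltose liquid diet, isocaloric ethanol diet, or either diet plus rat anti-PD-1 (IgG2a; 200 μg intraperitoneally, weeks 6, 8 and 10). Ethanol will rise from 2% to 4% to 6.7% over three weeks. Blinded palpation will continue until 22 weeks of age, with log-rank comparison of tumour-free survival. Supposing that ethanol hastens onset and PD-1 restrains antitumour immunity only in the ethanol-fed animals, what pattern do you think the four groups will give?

Let's follow a T cell in the mammary gland of an ethanol-fed mouse. At five weeks, Wnt1 is already driving hyperplasia around it. Ethanol arrives with each bout of feeding, reaching full strength around weeks seven to eight, and on our assumption PD-1 increasingly holds the cell back. Antibody arrives at week six and is topped up at eight and ten, so the cell is released while early lesions are developing.

Is it still released when we feel a tumour? Probably not in the later weeks. The antibody should fade within a few weeks of the last dose, sooner if the mouse makes anti-rat antibodies, while ethanol continues. But a palpable tumour reflects weeks of earlier growth, so clones killed or restrained during blockade still give us a delay. To erase the benefit, nearly all the relevant immune control would have to occur after washout. With lesions present so early, a smaller benefit seems likelier than none.

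We might also wonder whether the injections or rat IgG itself shift onset, since we have no isotype group. Three brief injections and small doses of foreign protein would have to move oncogene-driven latency by weeks, which is unlikely. Any general effect should also appear in the maltose plus antibody group. Only a nonspecific effect confined to ethanol-fed mice would fool us, and that is a stretch, although an isotype control would formally exclude it.

So we expect tumour-free survival to fall earliest with ethanol alone. The two maltose curves should fall later and roughly overlap, with many mice still tumour-free at 22 weeks. Ethanol plus anti-PD-1 should shift back towards them, most likely lying in between, and coming closer the more of ethanol's effect runs through PD-1. We would support the ethanol-specific benefit with a diet-by-antibody interaction test alongside the log-rank comparisons.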